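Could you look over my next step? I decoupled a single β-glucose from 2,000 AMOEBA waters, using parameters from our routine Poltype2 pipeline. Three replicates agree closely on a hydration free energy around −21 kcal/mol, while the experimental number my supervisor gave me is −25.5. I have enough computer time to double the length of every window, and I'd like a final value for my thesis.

Save that computer time until you have inspected the parameters. Longer windows cannot repair a force-field bias, and a shortfall of 4–6 kcal/mol is what scaled hydroxyl quadrupoles produce in glucose. Pipelines commonly multiply them by 0.6 or 0.7 because that works for small alcohols, but it costs your molecule roughly 1 kcal/mol per hydroxyl.

Put your oxygen quadrupoles beside the original gas-phase ones. If the ratio is 0.7, divide every affected component by 0.7, without adding any scaling to the hydrogens. Repeat all three replicates, including the vacuum leg, and expect β-glucose near −26 kcal/mol. Then run α the same way and report a mixture of 36% α and 64% β.

Your thesis should acknowledge that the experimental number is uncertain because glucose has so little vapor pressure. For another check, count hydrogen bonds to water with 3.5 Å and 145° cutoffs, expecting about 11. Also state that the parameters are intended for dilute solutions, since unscaled quadrupoles push concentrated-solution diffusion further below experiment.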